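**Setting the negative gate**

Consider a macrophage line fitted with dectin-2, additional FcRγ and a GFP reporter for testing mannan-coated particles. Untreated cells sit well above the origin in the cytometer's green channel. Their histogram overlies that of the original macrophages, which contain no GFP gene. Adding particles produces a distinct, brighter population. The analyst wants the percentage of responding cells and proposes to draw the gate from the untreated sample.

Green signal in untreated cells comes from natural fluorescence plus any GFP they have made. When extra adaptor lets a lectin respond to the culture's own glycans, GFP lifts the baseline above that of the original cells, and prolonged culture with competing and control sugars is warranted.

Here the untreated reporters match cells that cannot make GFP. Their signal is therefore autofluorescence, with no detectable activation to explain. Place the gate at the upper edge of the untreated distribution, apply it to every sample, and report the percentage above it.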